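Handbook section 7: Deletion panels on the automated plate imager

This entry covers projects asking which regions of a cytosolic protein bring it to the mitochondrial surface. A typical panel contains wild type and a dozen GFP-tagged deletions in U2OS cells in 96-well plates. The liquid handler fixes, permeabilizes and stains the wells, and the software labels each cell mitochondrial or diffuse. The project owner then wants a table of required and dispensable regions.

The usual approach is to tabulate those labels, but processing can distort them either way. Losing soluble protein makes weak binders look mitochondrial, while losing bound protein makes good binders look diffuse. Diffuse wells elsewhere on the plate do not validate the assay.

1. **Image the plate alive first,** in confocal mode at 37°C, because this preserves both pools. Keep cytosol detectable and mitochondria unsaturated.
2. Gate on matched, near-endogenous expression, since excess protein can fill binding sites.
3. Segment mitochondria from a live marker alone with one inspected rule, so that GFP cannot define its own target.
4. Compute 100 × mitochondrial GFP / whole-cell GFP from background-subtracted sums, which exposes partial defects. Include at least 20 to 30 cells per construct across separate transfections.
5. Compare with wild type and free GFP, which establish normal targeting and cytosolic overlap.
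6. Process and reimage the wells. Reports differ between labs, so check whether your constructs are affected.

Fill in the table from live values, and mark regions with only fixed data as unresolved.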